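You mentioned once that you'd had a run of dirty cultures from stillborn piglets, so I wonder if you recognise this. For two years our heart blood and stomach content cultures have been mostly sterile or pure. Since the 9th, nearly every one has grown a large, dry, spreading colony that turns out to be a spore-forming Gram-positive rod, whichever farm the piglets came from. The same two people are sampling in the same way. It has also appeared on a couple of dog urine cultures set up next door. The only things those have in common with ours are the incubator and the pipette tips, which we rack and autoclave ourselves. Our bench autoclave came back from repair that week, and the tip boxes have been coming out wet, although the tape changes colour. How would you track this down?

I'd suspect the autoclave, with Bacillus spores surviving on your tips. The timing, wet boxes and dog urines all fit. Tape only shows that it got hot, so it can change colour in a cycle that fails through trapped air, low temperature or a short hold. Switch to bought sterile tips today, and quarantine everything processed since the repair. Send waste elsewhere too, as that may not be getting sterilised either.

The quickest test is to drop several suspect tips into bought sterile broth, alongside commercial sterile tips and broth alone. Also pipette sterile saline onto blood agar with each kind of tip, and put some unopened plates in the incubator. A day or two at 37°C should give you an answer. Meanwhile, run a normal load at 121°C for your usual 15 to 20 minutes, with a Geobacillus stearothermophilus indicator and a steam integrator strip inside a central tip box. Incubate the spore indicator as directed, usually at 55 to 60°C, with an unprocessed control.

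If the indicator grows, have the engineer check air removal, temperature calibration, hold time and drying. Get three consecutive passes before trusting the machine again.

If it passes but the tips grow, they are probably being contaminated while wet, or the fault is intermittent. Repeat the test, get the drying fixed, load loosely and let the boxes dry closed before storage. Wet loads justify calling the engineer back either way.

The incubator is the less likely source, suggested by growth on unopened plates there but not in another incubator. Empty it and use a sporicide, since alcohol won't kill spores. If everything is negative, swab the pipette barrels and run a mock sample through each step.

Finally, review the reports issued since the 9th and tell next door. Treat the Bacillus as a probable contaminant, and reculture retained samples where it could have overgrown a pathogen.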